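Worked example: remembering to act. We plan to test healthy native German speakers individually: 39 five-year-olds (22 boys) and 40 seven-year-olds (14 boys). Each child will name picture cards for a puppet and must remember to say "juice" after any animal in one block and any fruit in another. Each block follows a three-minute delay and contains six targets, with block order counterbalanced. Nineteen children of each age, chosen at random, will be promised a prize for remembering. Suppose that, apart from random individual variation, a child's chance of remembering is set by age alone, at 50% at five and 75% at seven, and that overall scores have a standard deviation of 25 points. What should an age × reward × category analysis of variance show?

The analysis should show a large main effect of age, with no effect of reward or category and no interactions, apart from occasional chance results.

Five-year-olds should remember about 6 of their 12 targets and seven-year-olds about 9. Taking the 25-point standard deviation as the spread within each age, this 25-point gap is one standard deviation. Its standard error is 25 × √(1/39 + 1/40), or about 5.6 points, giving a t of roughly 4.4. With 79 children in four between-subject groups, that corresponds to an F(1, 75) of roughly 20, with p below 0.001 in a typical sample. The observed gap will usually lie between about 14 and 36 points, and the power to detect it at the 5% level is about 99%.

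Boys make up 56% of the younger group but only 35% of the older, which raises the question of whether a sex difference could pass for an age effect. For that to happen, sex would have to influence remembering among children of the same age. Here the chance of remembering is set by age alone, so the imbalance contributes nothing. The same holds for any uneven split of boys and girls between the reward groups.

Children promised a prize have the same expected score as their unrewarded peers, 50% at five and 75% at seven. Those percentages also apply equally to animals and fruit, so the expected age gap is identical in every condition. Each of the other six tests therefore has only the usual 5% chance of a false positive.

A plot of the means should show two roughly flat, parallel lines across the conditions, with the seven-year-olds about 25 points above the five-year-olds.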